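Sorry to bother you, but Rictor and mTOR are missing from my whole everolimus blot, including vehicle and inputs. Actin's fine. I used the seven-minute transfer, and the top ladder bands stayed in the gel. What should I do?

Your proteins most likely stayed in the gel with the top ladder bands. Seven minutes is often too short for Rictor (about 200 kDa) and mTOR (289 kDa), while actin transfers easily. Everolimus wouldn't explain blank vehicle lanes.

If you still have the gel, moist and unfixed, try transferring it again onto a fresh membrane. Otherwise, rerun the samples:

- Use a 3 to 8% Tris-acetate or 6% Tris-glycine gel, with 20 to 30 µg per input.
- Wet transfer onto 0.45 µm PVDF, prewetted in methanol, at 30 V overnight at 4°C. Two hours at 100 V with good cooling also works.
- Use Tris-glycine transfer buffer with 10% methanol and 0.02 to 0.05% SDS to help large proteins leave the gel.
- If you only have the rapid system, use its high molecular weight program, usually 10 minutes or a little longer.

Before blocking, check that the top ladder bands have crossed and that Ponceau shows protein high in the input lanes. Actin may run off a 6% gel, so vinculin is a handier loading control.

If the transfer looks good but the bands are still missing, try fresh primaries overnight at 4°C and check the secondary, especially if actin uses a different one. Test all this on spare lysate before using any more of your IPs.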